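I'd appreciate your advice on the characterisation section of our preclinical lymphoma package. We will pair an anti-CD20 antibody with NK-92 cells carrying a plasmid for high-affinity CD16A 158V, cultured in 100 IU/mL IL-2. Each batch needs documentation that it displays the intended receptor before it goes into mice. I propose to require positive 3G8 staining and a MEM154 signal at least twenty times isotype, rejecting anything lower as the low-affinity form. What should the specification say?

Specify sequencing for 158V identity and 3G8 staining for surface expression, and drop the MEM154 threshold. Genuine V transfectants of this kind reach only about five or six times isotype at best and are hard to distinguish from F, so your rule would reject correct batches.

Sequence each batch's cDNA across codon 158, with correctly called reference samples and clean no-template and no-reverse-transcriptase controls. Document 3G8 against its isotype as evidence of surface protein only, because it binds both forms. Accept batches that read as V and stain clearly with 3G8, even when MEM154 is faint.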